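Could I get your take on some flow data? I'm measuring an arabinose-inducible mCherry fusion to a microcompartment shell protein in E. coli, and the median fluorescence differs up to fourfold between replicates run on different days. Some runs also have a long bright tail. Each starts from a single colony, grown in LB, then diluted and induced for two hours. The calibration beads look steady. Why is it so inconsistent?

Most likely your cultures are in different states when you induce them, and the arabinose promoter amplifies those differences. Steady beads largely clear the cytometer. I'd consider these causes in order:

1. Growth state and LB composition alter catabolite repression. Dilute a consistently timed overnight 1:500 and induce at a fixed OD600 near 0.3, using one batch of medium.
2. Intermediate arabinose switches on only some cells, so the median can jump between populations. Use a saturating 0.2%, or a strain with constitutive arabinose transport if you need lower expression. Strains such as BL21 and MG1655 also consume the inducer.
3. mCherry matures slowly enough that time on the bench matters. Stop translation with an antibiotic your strain is sensitive to, then give every sample an hour with aeration at 37°C.
4. Excess shell protein can form aggregates or rods that obstruct division. The resulting long cells probably explain your tail, and shorter induction or a weaker ribosome binding site should help.

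Your existing files may settle it. Two peaks suggest partial induction, a shifted single peak suggests growth state or maturation, and a tail with high scatter and pulse width suggests filaments or clumps, which a microscope will confirm.

Next time, run three colonies side by side. If they disagree on the same day, retransform and check the plasmid.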